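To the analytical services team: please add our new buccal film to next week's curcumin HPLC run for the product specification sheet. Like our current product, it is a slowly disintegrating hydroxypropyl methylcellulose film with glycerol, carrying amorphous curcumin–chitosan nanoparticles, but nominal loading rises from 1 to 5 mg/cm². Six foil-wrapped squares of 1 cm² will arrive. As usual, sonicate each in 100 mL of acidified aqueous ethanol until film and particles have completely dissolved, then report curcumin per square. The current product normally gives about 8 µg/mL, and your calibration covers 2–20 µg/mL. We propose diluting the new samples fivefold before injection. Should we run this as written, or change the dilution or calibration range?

I'll start with the numbers. A current square nominally holds 1 mg, which gives 10 µg/mL in 100 mL, against about 8 observed. The new square should give 50 µg/mL nominally, or about 40 if the same proportion holds. Diluting fivefold brings that to 8–10 µg/mL, comfortably inside the calibration. Content could be anywhere from one fifth of nominal to twice nominal and still be measurable.

The existing method works because the whole film dissolves and the curcumin stays in solution, so I want to know whether five times the loading threatens either condition. Curcumin is barely soluble in water, and a release test in aqueous buffer could easily saturate. This is a total content extraction in aqueous ethanol, though, where 50 µg/mL is a modest concentration. The extra chitosan amounts to milligrams in 100 mL of acidified solvent, and the film polymer and plasticiser are unchanged. Slow disintegration might lengthen sonication, but the endpoint is complete dissolution, so that is already accommodated.

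Could the usual 8 µg/mL conceal a ceiling on recovery? A solubility limit that low is implausible in an ethanolic extractant, and it would sit badly with complete dissolution of the particles. The gap from nominal more plausibly reflects actual loading, which is what this assay is meant to report. Whether the amorphous curcumin crystallises more readily at higher loading matters for product performance, but dissolving it erases that distinction.

I also see no new stability or chromatographic problem. Acid protects against curcumin's alkaline degradation, the foil protects the squares from light, and after dilution the column receives about the usual amount of curcumin and chitosan with less film polymer.

I'm confident this can run as written, with the fivefold dilution and the existing 2–20 µg/mL calibration. I expect about 8–10 µg/mL at injection, corresponding to 4–5 mg of curcumin per square.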